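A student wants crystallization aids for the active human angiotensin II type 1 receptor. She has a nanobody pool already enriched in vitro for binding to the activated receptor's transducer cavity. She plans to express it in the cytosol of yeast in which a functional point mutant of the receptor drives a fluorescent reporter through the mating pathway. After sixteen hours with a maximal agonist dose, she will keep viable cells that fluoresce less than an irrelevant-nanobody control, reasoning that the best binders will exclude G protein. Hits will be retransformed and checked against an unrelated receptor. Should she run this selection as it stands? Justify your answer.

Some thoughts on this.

Could the dim cells simply be broken? Some will have lost a plasmid or damaged the mating pathway. Retransformation should remove those, and the unrelated receptor should expose general inhibitors. Could the nanobodies misfold in the cytosol? Some will, but many tolerate life without their disulfide. That costs diversity without defeating the selection.

So must a good binder make a cell dim? I am less sure of that. It excludes G protein only while it occupies the cavity. A few free receptors may be enough to drive an amplifying pathway. Maximal agonist favors saturation, and sixteen hours lets the reporter accumulate. Even substantial blockade could go unseen.

Could a binder do the opposite? I think so. Human receptors often fold and traffic poorly in yeast. A nanobody that stabilizes the receptor could protect it from degradation and increase the amount at the surface. Binding is reversible, so those extra receptors could still reach G protein. The net signal might then match or exceed the control. This matters here because stabilization is exactly what she wants in a crystallization aid.

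Would her checks catch this? No, they only examine clones she has kept. They cannot recover good binders discarded for being bright. They could also pass a clone that specifically lowers receptor abundance.

I would therefore not run the selection as it stands. I am fairly confident that dimness is an unreliable ranking of useful binding, though actual enhancement is only a plausible risk. She should sort at a submaximal agonist dose, keeping both dim and bright tails until she knows where the useful clones fall. She should then choose among them by testing whether purified nanobody increases agonist affinity at the receptor she intends to crystallize.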